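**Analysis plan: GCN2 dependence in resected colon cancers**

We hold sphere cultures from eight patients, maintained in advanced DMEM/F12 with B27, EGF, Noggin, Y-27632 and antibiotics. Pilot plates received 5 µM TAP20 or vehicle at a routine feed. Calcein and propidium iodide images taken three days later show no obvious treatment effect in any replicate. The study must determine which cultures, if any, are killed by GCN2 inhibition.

**Status of the pilot.** We will record it as "no killing detected in the presence of Y-27632; sensitivity undetermined." This supplement can eliminate drug-induced core death, and further replicates in the same medium would share that bias. Evidence is sparse and differs among laboratories, so the analyst must test for interference in each culture.

**Design.** Spheres will compact for three days before washing. Washout timing will be logged, as the necessary interval is unknown. Every culture will enter four arms:

- Vehicle will be given with Y-27632.
- TAP20 will be given with Y-27632.
- Vehicle will be given without Y-27632.
- TAP20 will be given without Y-27632.

All arms will use rich medium, because internal nutrient gradients make added starvation unnecessary.

**Quality criteria.** Withdrawal alone must be tolerated, and size and compaction must be comparable. Each run will include responsive TP53 wild-type spheroids.

**Primary analysis.** Live and dead cells will be stained at 72 hours. For core and rim separately, we will calculate:

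Corrected dead-cell fluorescence = integrated density − (object area × mean background)

Each TAP20 arm will be contrasted with vehicle in the same medium. An increase found only without Y-27632 will be classified as masked sensitivity. Cleaved PARP will be used to confirm core apoptosis.

**Persistent negatives.** We will determine TP53 status throughout, since cultures lacking its function may survive even after washout. Drug activity will be verified by blockade of starvation-induced ATF4.

**Secondary analyses.** Growth will be measured separately and checked by GCN2 knockdown, because its inhibition varies by compound and need not involve ATF4. Any glutamine restriction will be exploratory, given conflicting reports of killing and protection. It will include starved vehicle wells, assess both directions, and require knockdown before death is attributed to GCN2.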